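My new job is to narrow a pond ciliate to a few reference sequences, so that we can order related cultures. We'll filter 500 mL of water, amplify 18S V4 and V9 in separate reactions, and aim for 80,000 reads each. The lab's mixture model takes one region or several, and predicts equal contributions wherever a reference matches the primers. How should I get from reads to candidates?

That equality is a ratio nobody has measured. If I lock in a wrong ratio, the numbers I estimate will move to make up for it. I remember this from plant virology, where founding genomes are counted by how often two reporter colours share a cell. Assume that the colours contribute evenly when they don't, and the shortage of two-colour cells reads as fewer founders.

My two colours are V4 and V9, though I'd expect my count to err upward. Excess V9 reads could be assigned to references predicted to amplify only in V9, and I'd order irrelevant cultures.

A joint reconstruction is a fit to counts, so I can't treat it as the overlap of two lists. In 16S work, uneven PCR and read errors leave a sizeable minority of species less resolved than by their better region. I can only suspect that for 18S, so I'll run V4, V9 and both on the whole community, with matching settings. Each time I'll gather all the ciliate's references, scale their frequencies p to sum to one, and record exp(−Σ p ln p). The lowest value gives my working list, which I'll check against both regions' reads before ordering.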